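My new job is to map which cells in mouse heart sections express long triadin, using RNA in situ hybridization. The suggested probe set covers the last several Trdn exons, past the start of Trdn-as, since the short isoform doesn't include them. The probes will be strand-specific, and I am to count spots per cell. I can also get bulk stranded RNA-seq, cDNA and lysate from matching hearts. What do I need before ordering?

I need to know what a spot would mean. Strand specificity removes Trdn-as, but mouse heart also makes a sense RNA that begins beside its promoter and splices onto the very exons I'd be probing. My probes would bind that just as they bind the long mRNA. Some spots might be full-length transcripts, but I couldn't say which.

I'll start with our stranded reads and look near the promoter for the extra first exon, with junctions running onward and none coming in. Then I'll blot the lysate to see whether long triadin is detectable at all.

Could I just shift the probes upstream? That isn't automatically safe. Polymerase pauses around exons 8–9 in heart, so I might pick up RNAs that end early.

For bulk evidence, I'll try RT-qPCR from an exon before the promoter to one after it that short triadin lacks. I must validate that on tissue making long protein versus tissue with the internal RNA and no long protein. It won't identify cells, though. I'm holding the probe order, because this set alone can't map long triadin.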